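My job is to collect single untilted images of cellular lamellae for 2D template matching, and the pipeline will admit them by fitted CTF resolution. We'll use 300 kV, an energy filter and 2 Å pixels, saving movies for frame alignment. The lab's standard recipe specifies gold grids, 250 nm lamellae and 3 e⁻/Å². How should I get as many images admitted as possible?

Drift would be most people's first thought, but frame alignment already provides for that. What catches my eye is that admission depends on fine detail summed through a slab. If each level supplies a slightly shifted pattern, the closely spaced parts merge however well I record them.

My patterns are Thon rings, and the defocus difference across 250 nm probably merges the outer ones. With no tilt series to budget for, I could easily triple the dose, admire the scores, and still have about as many images rejected.

On untilted lamellae, dose between roughly 1 and 9 e⁻/Å² buys confidence, while the reach of the fit goes with local thickness. So I'll put my effort into milling. From our old tilt series I'll pull the images taken square to the lamella, and plot their fitted resolution against tomogram thickness. Where that trend meets the pipeline's cutoff will be my target. Until then I'll pencil in 180 nm or less, which is a starting figure and no established CTF threshold. I'll mill a small batch, image it at the same 3 e⁻/Å², and follow with tomograms to check that it really is thinner as well as fitting further.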